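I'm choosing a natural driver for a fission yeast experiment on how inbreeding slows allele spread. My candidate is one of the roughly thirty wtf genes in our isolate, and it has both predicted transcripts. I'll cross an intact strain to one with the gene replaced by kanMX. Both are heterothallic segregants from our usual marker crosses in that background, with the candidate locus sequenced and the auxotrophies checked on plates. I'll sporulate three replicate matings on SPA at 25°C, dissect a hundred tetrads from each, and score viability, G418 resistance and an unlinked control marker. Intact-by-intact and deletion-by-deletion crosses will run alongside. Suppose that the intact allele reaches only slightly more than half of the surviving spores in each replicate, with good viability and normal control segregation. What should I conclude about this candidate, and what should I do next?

That result would show that the candidate drives weakly or not at all in this background, but it would leave open whether it encodes a working driver. A strong driver should kill most kanMX spores, leaving many tetrads with two G418-sensitive survivors. Tetrads with four survivors should segregate 2:2, so any slight excess must come from the few incomplete ones and could easily be chance.

The usual technical explanations fit poorly. Heterothallic parents and tetrad dissection exclude dilution by selfing, and sequencing confirms the alleles. Good viability and normal control segregation argue against widespread missegregation, while your homozygous crosses would expose a substantial cost of the deletion. The gene could simply be inactive, since predicted transcripts do not guarantee functional proteins.

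However, the poison spreads to all four spores, and a spore lacking the candidate dies only if nothing else neutralizes it. With roughly thirty wtf genes present, another may make a sufficiently similar antidote to pull that poison into complexes bound for the vacuole. Because your parents share a background, they would probably both carry that gene, and every spore would inherit protection. All three crosses would look healthy, and sequencing the candidate locus would reveal nothing. I think this is a serious possibility, although your data cannot separate it from a weak or absent poison. More tetrads from the same cross would not separate them either.

I would next integrate the candidate, with both native promoters and a marker, at a neutral site in a divergent isolate whose wtf genes lack a close antidote match. Cross it to the same recipient without the insert, alongside a marker-only cross. Strong transmission bias with death of noncarriers would establish a functional driver and point to suppression at home, and you could run the inbreeding experiment in that recipient background. If transmission stays near half there too, choose another candidate.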